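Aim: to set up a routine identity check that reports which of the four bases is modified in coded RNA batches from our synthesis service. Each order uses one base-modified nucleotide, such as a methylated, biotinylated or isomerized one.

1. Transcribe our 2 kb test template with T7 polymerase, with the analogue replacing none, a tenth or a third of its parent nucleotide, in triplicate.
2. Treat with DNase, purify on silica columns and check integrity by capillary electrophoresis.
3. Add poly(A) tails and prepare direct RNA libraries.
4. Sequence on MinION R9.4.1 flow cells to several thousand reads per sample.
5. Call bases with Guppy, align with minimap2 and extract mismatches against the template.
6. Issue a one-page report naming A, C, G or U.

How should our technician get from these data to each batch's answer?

It is tempting to tally mismatches by template base and name the highest, so let us consider what else produces those mismatches. T7 polymerase makes errors, but usually far fewer than the basecaller. DNase and silica cleanup should leave these modifications intact, and the added poly(A) tail falls outside the alignment. Bulky analogues may incorporate poorly or stall the pore, which would mainly weaken the signal. Guppy also has uneven errors on ordinary RNA, but our unmodified transcript lets us subtract those position by position.

The harder problem is what the analogue does to its neighbours. An R9.4.1 pore senses roughly five nucleotides at once, so one modified base disturbs the current over several steps. Guppy may call that base correctly and miscall an adjacent one. Pseudouridine often appears as a U-to-C error at its own position, but we cannot assume that methylated or biotinylated bases behave similarly. Even after subtraction, the most miscalled letter could be an unmodified neighbour, and that wrong answer would strengthen with dose and repeat across triplicates.

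We can use this spread to our advantage. If C is modified, stretches containing C should gain errors, while stretches lacking C should stay near baseline. With balanced composition, roughly a quarter of five-base windows lack any given letter, giving us several hundred overlapping windows for each candidate.

I would therefore have the technician calculate excess mismatch at each position over the unmodified sample, then group positions by how many copies of each base occur in the surrounding five-base template window. We name the base whose absence leaves errors closest to baseline and whose increasing count raises them, more strongly at a third substitution than at a tenth. As one precaution, we should validate this rule on known analogues of each chemical class, using them to set the margin below which a batch is reported as unresolved. I am fairly confident this reduces misidentification, though subtle modifications may remain undetectable.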